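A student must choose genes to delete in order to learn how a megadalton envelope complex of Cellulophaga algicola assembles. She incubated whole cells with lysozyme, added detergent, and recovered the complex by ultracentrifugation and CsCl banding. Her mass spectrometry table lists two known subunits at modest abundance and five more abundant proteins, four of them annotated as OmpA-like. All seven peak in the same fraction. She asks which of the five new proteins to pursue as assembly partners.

The choice depends on what sharing a fraction means, so start from how proteins get there.

1. Pelleting selects particles by sedimentation rate, and CsCl separates them by density. Neither requires that they touch the target.
2. A solubilized OmpA-like protein is too small to pellet efficiently, so its abundance suggests attachment to something large.
3. OmpA-like domains bind peptidoglycan, which lysozyme may reach poorly in whole cells. Surviving fragments could therefore carry all four proteins into the target's fraction.
4. Cutting those fragments once they are exposed should make their passengers too small to pellet, while a stable complex still sediments.

The procedure follows. Lyse in 1% dodecyl maltoside, clarify, and pellet at 140,000 × g for 40 minutes. Resuspend in 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate for 15 minutes at 37 °C, pellet again, and repeat the gradient and mass spectrometry.

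Because this mechanism is inferred, she should process half the culture the old way for comparison. Proteins that remain with the known subunits deserve priority for deletion, although loosely bound partners can be lost.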